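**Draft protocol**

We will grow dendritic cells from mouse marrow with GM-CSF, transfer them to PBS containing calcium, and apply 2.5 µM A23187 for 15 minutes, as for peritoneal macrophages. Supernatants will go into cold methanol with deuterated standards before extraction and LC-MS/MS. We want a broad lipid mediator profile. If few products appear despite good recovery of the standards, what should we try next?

**Comments**

Extraction loss is the natural worry, but good recovery of the standards would dismiss it. I would question the use of one cell type's trigger on another. Cells differ in how much provocation they need, and those given too little look inert. Embryonic neurons illustrate this: a coating of guidance protein that repels one population leaves another evenly scattered, although that population gathers on a stronger coating.

Your dendritic cells might be similarly underdriven, so you could dismiss pathways that they possess. This is a suspicion drawn from polarised mouse marrow macrophages, where brief ionophore treatment can give substantially less cyclooxygenase and lipoxygenase product than bacterial conditioned medium. Even there the evidence is mixed across laboratories, so test it directly.

1. Obtain one batch of sterile-filtered *Staphylococcus aureus*-conditioned medium.
2. Apply it at 1% v/v for 3 hours at 37 °C, alongside your ionophore condition.
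3. Include vehicle wells for each, using 1% uninoculated broth for the medium, plus a cell-free stimulus blank.
4. Switch if protein-normalised induction improves and the cells remain viable.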